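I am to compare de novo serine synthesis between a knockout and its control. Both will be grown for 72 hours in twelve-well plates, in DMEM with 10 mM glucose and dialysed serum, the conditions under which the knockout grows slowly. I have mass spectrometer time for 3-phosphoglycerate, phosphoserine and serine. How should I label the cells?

My instinct is to label what they already eat. That habit fails when the resident nutrient delivers carbon too feebly to mark the pathway's starting material. Galactose cultures have this problem: their sugar enters glycolysis slowly, and glutamine hardly labels 3-phosphoglycerate, so they call for a brief spike of a sugar they weren't grown on.

But my cells grow on glucose, and show their defect on it. Glycolysis will carry label straight to 3-phosphoglycerate, and continued exposure can't erase a phenotype that exists in that very medium.

So I'll do ordinary tracing with the growth sugar. I'll replace the medium with the same recipe containing 10 mM [U-¹³C₆]glucose, collect triplicate wells over a time course, correct for natural abundance, and compare M+3 fractions in the three metabolites.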